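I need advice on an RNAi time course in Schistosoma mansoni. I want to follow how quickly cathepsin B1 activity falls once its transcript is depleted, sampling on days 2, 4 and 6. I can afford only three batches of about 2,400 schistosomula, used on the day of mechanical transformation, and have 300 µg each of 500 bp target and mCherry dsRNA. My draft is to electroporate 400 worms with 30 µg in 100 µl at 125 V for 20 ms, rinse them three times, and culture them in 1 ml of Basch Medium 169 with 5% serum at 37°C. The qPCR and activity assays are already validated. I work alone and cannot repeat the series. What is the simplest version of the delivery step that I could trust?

Let's first see what we can spare. Two treatments on three days need 6 × 400 = 2,400 worms per batch, and each dsRNA is used at 3 batches × 3 days × 30 µg = 270 µg. That leaves no worms and only 300 − 270 = 30 µg for rescuing a failure.

The draft gives a brief, concentrated exposure and then washes the supply away. Do we need the pulse at all? For a deeply buried target we might, but cathepsin B1 is made in the gut lining, and young schistosomula take up long dsRNA from the medium. Gut proteases are particularly accessible to soaking.

We also have to consider what the pulse could cost. These worms have just lost their tails and are rebuilding their surface, and cathepsin B1 normally rises as the gut develops. Injury could delay that rise and shrink the control signal, while three rinses risk uneven losses. The mCherry arm would account for shared stress, but could not restore lost material.

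Could soaking be too slow? Feeding is only beginning, so knockdown may be incomplete on day 2. That is the best argument for electroporation, but we can read activity against measured transcript depletion, and two-day sampling gains little from a sharp start. Serum nucleases could shorten exposure, although soaking works in low-serum medium. Raising the dose would exceed our supply and might add toxicity.

So we should drop the pulse and the delivery rinses, add 30 µg of dsRNA directly to each 1 ml culture of 400 worms, and leave it there until harvest. We should use heat-inactivated serum and compare both readouts with same-day, same-batch mCherry controls, since suppression may appear as a failure to rise. I expect strong transcript depletion by days 4 to 6, with activity lagging. I am fairly confident of that, but less sure about day 2.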